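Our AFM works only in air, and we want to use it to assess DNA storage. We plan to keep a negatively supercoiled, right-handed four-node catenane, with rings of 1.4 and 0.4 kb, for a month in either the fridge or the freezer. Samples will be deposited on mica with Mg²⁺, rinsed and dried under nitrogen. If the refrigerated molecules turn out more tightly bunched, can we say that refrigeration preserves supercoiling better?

That inference assumes that the folds you see after mounting come from the strain you care about. Binding to a surface can redistribute strain into a form that is invisible in outline. If the molecule has a second reason to fold, the ranking of samples by compactness can then change.

Your DNA can trade writhe for twist as it binds, losing most of its plectonemic crossings. Its second reason to fold is the right-handed link, which induces positive writhe. This probably gathers a nicked ring into a loop, while negative supercoiling works against it. Bunching could thus be a sign of damage, and you would be recommending the worse storage.

In liquid on Mg²⁺-treated mica, catenanes very like yours look more clustered when nicked and more open when supercoiled. Rinsing and drying may alter that, so for your images it is only a suspicion. To settle it, take fresh stock that a gel shows to be supercoiled, nick half enzymatically, and put both halves through your exact drying procedure. Include nicked and supercoiled unlinked plasmids to measure how many crossings survive. Score all shapes, even those too bunched to trace. If the nicked standard clusters more, bunching in the fridge sample points towards nicking, which you should confirm by running both stored samples on a gel.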